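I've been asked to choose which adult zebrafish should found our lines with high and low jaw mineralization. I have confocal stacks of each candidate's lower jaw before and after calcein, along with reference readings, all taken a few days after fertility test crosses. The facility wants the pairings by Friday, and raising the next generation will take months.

Ranking whole-jaw projections is the natural first move, but I could end up selecting on skin turnover. Calcein stains dead breeding tubercle caps, which can shed within a day after spawning and need 7–14 days to stain again. My "low" founders might simply have shed. Prestaining subtraction won't help.

I'll find the superficial hollow cones in orthogonal views, mask the epidermis before projecting, and rank by the staining-induced increase in (mean bone − mean background) / mean reference. That correction is inferred from anatomy, so I'll check sections from spare fish.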